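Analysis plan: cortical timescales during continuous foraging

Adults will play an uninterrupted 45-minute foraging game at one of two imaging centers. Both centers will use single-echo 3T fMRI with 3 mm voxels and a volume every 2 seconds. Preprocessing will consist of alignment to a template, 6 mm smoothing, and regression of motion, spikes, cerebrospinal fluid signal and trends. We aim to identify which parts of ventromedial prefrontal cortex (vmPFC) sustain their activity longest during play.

Our primary outcome will be the agreement between centers after timescale maps are adjusted for temporal signal-to-noise ratio (tSNR). Simply ranking raw timescales would be unsafe. Although white noise shortens autocorrelation, poor signal beside the sinuses appears to act as slow noise under this kind of preprocessing, so the worst-measured voxels could top the ranking.

We will store voxel means before nuisance regression and define tSNR as the mean over the temporal standard deviation. Autocorrelations will cover lags up to 100 seconds, with an extension if no plateau is reached. Each will be modeled as A(t) = a·exp(−bt) + c, and the timescale will be its crossing of 0.1, T = ln[a/(0.1 − c)]/b. Fits with c ≥ 0.1 have no crossing and will be flagged and counted. We will also examine neighboring thresholds.

Because evidence for the tSNR relationship varies across laboratories, each center will first plot T against tSNR and report the correlation. Each will then fit its own regression across vmPFC voxels and subtract the predicted T from the observed T. We will correlate the two residual maps, and call a subregion reproducibly slow only if it stands out in both. We will not treat this as proof of neural origin, since anatomically fixed artifacts can recur across sites.

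A secondary analysis will compare vmPFC with primary visual cortex within participants, using medians across all voxels and then across tSNR-matched voxels. Conclusions will rest on the regional ordering, as absolute durations transfer poorly between datasets. Any analysis of multivoxel pattern persistence will be read with the same caution.

Sensitivity analyses will omit smoothing and add high-pass filtering, one change at a time, to see whether the tSNR relationship weakens or changes sign. Shorter timescales after filtering may partly reflect lost neural signal.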